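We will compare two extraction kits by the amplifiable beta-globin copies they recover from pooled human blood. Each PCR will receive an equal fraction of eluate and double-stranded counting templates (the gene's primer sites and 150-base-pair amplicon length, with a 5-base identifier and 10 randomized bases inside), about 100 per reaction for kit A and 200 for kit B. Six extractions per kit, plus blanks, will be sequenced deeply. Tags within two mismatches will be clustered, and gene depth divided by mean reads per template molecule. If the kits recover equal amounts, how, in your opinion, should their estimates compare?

Dividing gene depth by reads per template molecule converts reads into starting copies. Doubling the templates for kit B doubles both their share of reads relative to the gene and their tag count, so the amount added cancels.

Could the internal identifier and random bases make the templates amplify differently from the gene? With matching primer sites and length, any difference should be modest. It could shift the absolute copy numbers, but to distort the comparison it would have to differ between kits. Both use the same template design and PCR, so that factor should cancel in their ratio.

Clustering also loses little. Each tag has 436 sequences within two mismatches, out of about a million possibilities, so chance merging removes roughly 2% of 100 tags and 4% of 200. That lowers kit B's estimate by roughly 2% relative to kit A's, probably less than the scatter among extractions.

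If recovery is equal, the two kits should give essentially the same estimate, with a B-to-A ratio close to 1.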